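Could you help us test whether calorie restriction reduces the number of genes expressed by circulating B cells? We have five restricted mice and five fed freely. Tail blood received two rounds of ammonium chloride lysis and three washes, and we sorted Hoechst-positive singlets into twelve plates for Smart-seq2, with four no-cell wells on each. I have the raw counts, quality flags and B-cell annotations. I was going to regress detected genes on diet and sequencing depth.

Your regression also needs to account for haemoglobin. Red cells and reticulocytes that escape lysis lack nuclei and can ride along with a Hoechst-positive B cell. Even after your washes, be prepared for globin in something like 40% of good wells, with very large amounts in some. Those reads add to depth while contributing few genes, which could create or conceal your diet effect.

1. Measure it in all wells. Compute log(counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and take the mean of the four. Also divide globin counts by total counts to see how much of each library is lost.

2. Draw histograms of that mean and of each gene. A peak near zero followed by higher peaks, where all four rise together, points to co-sorted cells. A uniform signal that also appears in your no-cell wells points to ambient RNA.

3. Place tier boundaries in the gaps between your own peaks, since their positions depend on depth and scaling. If there are no gaps, use the mean as a continuous variable.

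4. Keep every convincing B cell with adequate non-globin depth. Globin does not make it erythroid, and excluding all positives could remove a large share of your data.

5. Fit detected genes ~ diet + log(depth) + tier, with a random intercept for mouse. This is the essential change. Enter tier as a factor, because higher levels could reflect either more red cells or less mature ones.

6. Cross-tabulate tier against diet, mouse and plate, and make sure B-cell subclusters do not mirror it. Then estimate the diet effect again using only globin-free wells.

The expected frequency has thin support, and the gain from adjustment has not been established, so report your own proportions and both adjusted and unadjusted estimates. If the effect shrinks towards zero in clean wells, hold off on attributing it to B-cell biology.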